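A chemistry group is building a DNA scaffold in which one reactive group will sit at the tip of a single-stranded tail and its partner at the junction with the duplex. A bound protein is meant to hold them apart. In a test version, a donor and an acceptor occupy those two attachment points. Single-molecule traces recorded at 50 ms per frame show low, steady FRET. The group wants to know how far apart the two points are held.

The usual approach converts tip-to-junction FRET into a distance, and its flaw is that it watches only one pair of sites. Whether that matters follows from how the signal is produced.

An excited donor transfers energy at a rate of (R0/r)^6 times its own decay rate, where r is dye separation and R0 is the Förster radius. The transferred fraction is therefore E = 1/[1 + (r/R0)^6]. This falls so steeply that a tip bending toward another part of the duplex may barely register. A claim that the tail never loops would need acceptors at several positions.

Here, however, the dyes occupy the very two points the group cares about. An approach elsewhere would not change the answer, so the existing construct is enough.

Correct the intensities for background, leakage and detection efficiency, calculate E = IA/(IA + ID) from the acceptor and donor signals, and invert it to get r = R0(1/E − 1)^(1/6). With R0 = 5.4 nm, an efficiency of 0.2 would mean about 6.8 nm. Report the distance as approximate, since dye orientation and environment affect R0, and state the 50 ms resolution.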